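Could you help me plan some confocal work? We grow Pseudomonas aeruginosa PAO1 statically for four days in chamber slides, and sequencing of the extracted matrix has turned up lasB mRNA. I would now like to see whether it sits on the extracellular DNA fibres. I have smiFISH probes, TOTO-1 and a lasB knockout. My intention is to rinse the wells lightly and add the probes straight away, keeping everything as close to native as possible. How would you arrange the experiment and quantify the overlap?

Add a partial DNase I digestion before the probes. Matrix RNA is complexed with the DNA, probably as hybrids, so native fibres give little or no signal even when the transcript is there. You need to remove enough DNA to expose the RNA while keeping the fibres visible.

1. Rinse the wells gently, without fixing or permeabilising.
2. Treat parallel wells with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Use 100 mM Tris, pH 7.5, with 25 mM MgCl2, supplemented with CaCl2.
3. Rinse once with nuclease-free water, then equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Add 100 µL of hybridisation mix containing primary probes pre-annealed to fluorescent FLAP oligonucleotides. Seal and incubate overnight at 37°C in darkness.
5. Wash gently, stain with 2 µM TOTO-1 for 15 minutes and image. Set contrast on the fibres, since dead cells are much brighter.
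6. After thresholding, calculate the Manders coefficient by dividing probe intensity in DNA-positive pixels by total probe intensity. Record brightness and fibre continuity too.
7. Adopt the lowest dose that gives clear signal on unbroken fibres. Expect a severalfold gain around 0.05–0.1 mg/mL, with some fragmentation at the upper end. Keep the untreated well as your structural reference.
8. Run knockout, scrambled-probe and FLAP-only controls at that dose, because without digestion they would be blank whatever their specificity. Sense-strand probes check for binding to exposed DNA, and ssrA probes should label only cells.

Be cautious about confirming the result with RNases. This RNA largely resists RNase A, while DNase I followed by RNase H can dissolve the fibres themselves.

The approach rests on few transcripts in one laboratory strain, so let your own titration decide. Repeat it for each enzyme batch, and compare only identically digested wells, since you are measuring accessible RNA.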